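In vaginal microbiome work on women at high risk of chlamydia, a negative clinical nucleic acid amplification test (NAAT) does not guarantee a chlamydia-free control. Because the NAAT is more sensitive than 16S sequencing, chlamydial reads in test-negative women are easily dismissed as cross-talk between samples. That inference is unsafe: such reads can reveal Chlamydia trachomatis that the NAAT missed.

Confirm these women by qPCR on separate specimens and reclassify the positives. Where most participants are infected, this can move roughly one in ten test-negative women out of the control group, an estimate that rests on few cases.

1. Record cervical and endometrial NAAT results, excluding equivocal cases.
2. Sequence the 16S V4 region from cervicovaginal swabs and assign variants with a reference that resolves C. trachomatis. RDP trainset 18 works, whereas vSpeciateDB does not assign it confidently.
3. Flag NAAT-negative women with chlamydial reads.
4. Extract DNA from their reserved cervical or endometrial swab eluates and run chlamydial 16S rDNA qPCR in triplicate.
5. Reclassify confirmed women as positive. For the rest, keep the NAAT label and flag the discrepancy.
6. Assign endometrial status separately. A workable approach is to omit unresolved cases from upper-tract analyses only.

Confirmed reads reflect chlamydial DNA in the specimens, since cross-talk between sequencing libraries cannot make a separate swab positive. DNA does not prove active infection, however, and could remain from cleared infection or recent exposure. Why the NAAT misses these women is unknown. In general, clinical sensitivity depends on sampling as well as the detection limit, and the share of negative results that are false rises with prevalence.

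For a different system or doubtful confirmations, run qPCR, ideally against a non-16S target, on separate specimens from discordant women alongside extraction blanks. Reproducible positives with clean blanks support reclassification, while positive blanks indicate contamination.

The correction runs in one direction only. Cervicovaginal 16S sequencing misses about two in five chlamydial infections, so a positive NAAT stands even without reads.

This applies to young, high-risk women tested with Aptima Combo 2 and V4 sequencing. Other populations and NAATs are untested, so treat discordant reads there as leads to confirm, and expect fewer missed infections in low-prevalence screening.

By default, keep chlamydial reads from test-negative women, test separate specimens by qPCR, and move confirmed women into the positive group.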